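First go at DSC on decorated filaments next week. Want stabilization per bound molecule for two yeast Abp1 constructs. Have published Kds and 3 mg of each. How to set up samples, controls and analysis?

Hold F-actin constant, scan a series of occupancies for each construct, and compare the shift in melting temperature against molecules bound per actin. Measure that binding by cosedimentation, since published Kds may not hold in your buffer or at your actin concentration, even allowing for depletion.

1. Dialyse everything against one batch of buffer, such as 20 mM HEPES pH 7.3, 50 to 100 mM KCl, 1 mM MgCl2 and 0.2 mM ATP, and use the dialysate as reference. Avoid Tris, whose pH drifts with temperature, and DTT, which disturbs baselines.

2. Use about 1 mg/ml F-actin (24 µM) without phalloidin, aiming for 0, 25, 50, 75 and 90% occupancy. For one site per subunit, the total construct needed at occupancy f is f × [actin] + Kd × f/(1 − f).

3. Budget before mixing. With a 1 µM Kd and 0.7 ml loads, that series takes about 3.3 mg of a 65 kDa construct but only 1 mg at 20 kDa. For full-length Abp1, drop the 75% point and halve the actin for both constructs.

4. Incubate for 30 to 60 minutes, then pellet 50 µl of each mixture and quantify it on a gel. Do this for both constructs, since one could bind as predicted while the other falls short and wrongly looks like a poorer stabilizer. Degas solutions before mixing and load slowly, because F-actin traps bubbles.

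5. Scan from 20 to 100 °C at 1 °C per minute. Include buffer baselines, each construct alone and at least three actin-only samples, which should melt at around 65 to 70 °C for muscle actin.

6. Subtract the baseline, normalize to actin, and plot the shift against measured occupancy. Compare slopes if linear, or shifts at matched occupancy otherwise. Actin melts irreversibly, so report apparent stabilization rather than free energies.

Run the constructs alone first. If one unfolds well before actin, room-temperature occupancy may not reflect what is bound during the melt. In that case, dilution-induced depolymerization of pyrene actin gives a fairer comparison, though it measures resistance to disassembly.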